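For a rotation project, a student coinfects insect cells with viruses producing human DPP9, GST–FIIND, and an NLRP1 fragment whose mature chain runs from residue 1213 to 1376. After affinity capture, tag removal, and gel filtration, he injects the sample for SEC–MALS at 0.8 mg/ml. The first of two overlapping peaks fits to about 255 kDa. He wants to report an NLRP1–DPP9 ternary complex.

**What does the fragment starting at 1213 contribute?** It supplies free UPA with its native N-terminus.

**When would copurification mislead him?** It would mislead if FIIND were the sole UPA source. Cleaved FIIND rarely lets UPA go, and the resulting weak binary complex dissociates during SEC–MALS, leaving DPP9 dimer. His third construct removes that concern.

**Can he read the mass normally?** Yes. One dimer, one FIIND, and one UPA total about 200 + 35 + 18 = 253 kDa, supporting his assignment. Since labs' findings differ, he should check it against the routine control omitting the fragment.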